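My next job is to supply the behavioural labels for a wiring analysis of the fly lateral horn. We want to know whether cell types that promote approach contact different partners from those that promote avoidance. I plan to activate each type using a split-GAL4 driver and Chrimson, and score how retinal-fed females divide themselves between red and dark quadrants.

The wiring comparison depends on where I put neutral. Empty split-GAL4 controls seek out red light, unlike empty GAL4 controls, so labelling by raw sign could put inert cells in the approach class and discard aversive ones that score zero.

I need empty split-GAL4 crossed to our Chrimson stock, reared and fed identically, and interleaved with the lines in the same arena. From each line's mean preference index I will subtract that control's mean, correcting the tests for multiple comparisons. Those differences, confirmed with second drivers and runs without retinal, will supply my labels.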